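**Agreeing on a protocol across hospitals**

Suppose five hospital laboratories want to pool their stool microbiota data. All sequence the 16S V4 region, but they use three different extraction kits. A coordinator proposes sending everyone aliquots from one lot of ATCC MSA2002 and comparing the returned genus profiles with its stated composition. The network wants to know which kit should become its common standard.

A mock community can depart widely from its expected profile even when the extraction method works well on other material. MSA2002 does so in one lot at minimum: *Bacillus*, calculated at roughly 6% of V4 reads, comes out high across methods and pipelines and exceeds 30% with some kits. The same methods bring each genus of the ZymoBiomics whole-cell mock within threefold of expectation. Something particular to the ATCC material is the probable cause, though this has not been demonstrated.

Adding hospitals offers no protection, because every site receives the same lot. The coordinator should therefore ship whole-cell mocks from two suppliers and have each extracted in duplicate with every kit. Expected shares come from the lot certificates and 16S copy numbers, and all reads pass through one pipeline. Sites should not alter lysis merely to approach the target.

Both mocks count unless all kits show the same severe distortion in one. That mock is then reported separately, with any missing genera still investigated. The network adopts, as its working standard, the kit that performs best on whatever remains in the ranking.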